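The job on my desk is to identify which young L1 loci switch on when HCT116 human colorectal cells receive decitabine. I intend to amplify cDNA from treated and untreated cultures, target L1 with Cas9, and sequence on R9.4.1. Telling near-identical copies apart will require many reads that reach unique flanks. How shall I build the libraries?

I cannot afford to lose over half the pores to adapter, which is what happens when such cDNA is only dephosphorylated before cutting. Sealing its 3′ ends with terminal transferase and ddGTP, ahead of the phosphatase, virtually ends that loss. A protease digestion once Cas9 has cut brings about a fourfold gain, taking the overall improvement early in the run to some fortyfold. For both cultures, I will seal and purify first, dephosphorylate, cut, digest, and inactivate the protease before I tail and ligate.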